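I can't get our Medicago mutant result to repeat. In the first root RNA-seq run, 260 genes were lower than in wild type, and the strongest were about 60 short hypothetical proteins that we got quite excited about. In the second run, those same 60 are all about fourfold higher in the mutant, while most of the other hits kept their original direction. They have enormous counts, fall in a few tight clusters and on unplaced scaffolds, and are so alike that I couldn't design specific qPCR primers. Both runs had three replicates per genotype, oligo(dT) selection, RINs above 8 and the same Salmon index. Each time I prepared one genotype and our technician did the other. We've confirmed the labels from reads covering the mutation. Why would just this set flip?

My best bet is that those 60 genes are ribosomal RNA repeats misannotated as proteins, which would explain their huge counts, similarity and locations. Some rRNA always survives oligo(dT) selection, in amounts that depend on handling and that RIN won't reveal. Because each person prepared one genotype, carryover looks like a genotype effect. Did you swap genotypes in the second run?

BLAST a few of the nucleotide sequences against Medicago rRNA, then measure each library's rRNA fraction with SortMeRNA or BBDuk. I'd expect it to be higher in wild type in run one and in the mutant in run two. If they don't match nuclear rRNA, try the mitochondrial and plastid genomes, since organellar carryover behaves similarly.

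If either matches, add those contaminant sequences to your Salmon index, requantify, and drop them and all matching spurious gene models before normalization. Analyze both runs in DESeq2 with run and genotype in the design. If neither matches, sum the 60 as one repeat family and treat its change as unreplicated.

Your other hits may well be real, especially if they survived a swap of operators. If you didn't swap, they remain confounded with the person, so confirm the best by qPCR on fresh samples. Next time, each prepare half of both genotypes, and use two rounds of oligo(dT) binding.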